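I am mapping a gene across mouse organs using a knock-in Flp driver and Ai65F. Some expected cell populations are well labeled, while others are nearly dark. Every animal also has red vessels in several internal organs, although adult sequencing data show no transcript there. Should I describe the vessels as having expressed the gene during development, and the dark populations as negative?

Neither conclusion follows yet. Ai65F can reproducibly label tracheal, bladder and gut vessels without Flp, so treat yours as probable background. Evidence for this pattern is limited, so image each organ in reporter-only mice, matching copy number, staining and exposure. Exclude labeling shared by both genotypes, and consider developmental expression only for what requires Flp.

The same cross can also report well in one tissue and miss most expressing cells elsewhere. Before calling a population negative, assay its transcripts, including unlabeled cells, and divide labeled transcript-positive cells by all transcript-positive cells.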